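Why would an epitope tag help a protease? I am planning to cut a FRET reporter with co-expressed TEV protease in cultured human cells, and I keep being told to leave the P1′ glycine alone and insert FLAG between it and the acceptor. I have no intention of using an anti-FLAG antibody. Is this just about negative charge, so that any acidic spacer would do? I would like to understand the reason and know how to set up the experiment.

The reason is unsettled. FLAG's charge may make the site more accessible, or the residues next to the site may change how the protease recognizes it or how the linker sits. Use FLAG itself, because it works whichever explanation is right, whereas another acidic spacer might not.

The effect is clear for Cerulean–Venus reporters in HeLa cells. A canonical site immediately before the acceptor is only partly cut overnight, even with a lot of protease. More than half of the FRET remains, cells differ widely, and acceptor is lost relative to donor. With FLAG after the glycine, cleavage is nearly complete on much less protease plasmid, and the released acceptor is preserved.

Leaving the glycine alone matters too. The P1′ residue becomes the new N-terminus, so methionine looks attractive for stability, and in vitro the enzyme tolerates it. In these cells, however, methionine nearly abolishes cleavage.

Here is the setup.

1. Arrange the reporter as donor, TEV site ending in glycine, FLAG and acceptor. The tag will stay on the released acceptor.
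2. Use a human codon-optimized, C-terminally truncated TEV protease with the S219V, T17S, N68D and I77V substitutions.
3. Transfect about 500,000 cells in a 12-well plate with 100 ng of reporter plasmid and 100 ng of protease plasmid. Give a control well the reporter alone.
4. Incubate overnight at 37°C in 5% CO2, and replate on collagen-coated glass two hours before imaging.
5. Measure each cell's FRET efficiency and donor-to-acceptor ratio by calibrated three-cube imaging. Expect FRET near zero, little scatter and a ratio near one in the cells given protease.

For your construct, order the version with glycine followed directly by FLAG, transfect it with 100 ng of protease plasmid, and read its cleavage against the reporter-only well.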